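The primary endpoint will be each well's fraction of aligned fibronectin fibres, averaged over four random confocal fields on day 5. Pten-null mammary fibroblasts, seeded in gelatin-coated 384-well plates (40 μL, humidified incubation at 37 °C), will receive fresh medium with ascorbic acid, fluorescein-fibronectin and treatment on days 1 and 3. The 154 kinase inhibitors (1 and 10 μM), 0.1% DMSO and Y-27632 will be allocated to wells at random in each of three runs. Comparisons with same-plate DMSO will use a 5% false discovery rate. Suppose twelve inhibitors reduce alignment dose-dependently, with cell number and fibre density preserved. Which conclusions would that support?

Fibronectin alignment assays rely on adherent, confluent fibroblasts that assemble fibrils and organise them by traction. Pten-null mammary fibroblasts fit that requirement, while gelatin, ascorbate and labelled fibronectin support a visible matrix within five days.

Moving to 384-well plates introduces possible position effects, because edge wells evaporate faster and may seed or image differently. To create false hits, those effects would have to track particular compounds and doses across three independently randomised runs. Humidification and medium changes limit evaporation, and randomisation turns the remainder into noise. Weak inhibitors might be missed, but twelve dose-dependent hits are unlikely to arise this way.

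Alignment could also fall simply because cells die or deposit too little matrix. That would require appreciable loss of cells or fibres, and both are preserved.

The result would support concluding that these twelve compounds reduce fibronectin alignment in these fibroblasts at the tested concentrations, without gross cell loss or reduced fibre deposition. Their targets become candidate regulators of matrix organisation. Since kinase inhibitors often hit several targets at 1 to 10 μM, assigning a particular kinase would need unrelated inhibitors or genetic depletion, and claiming Pten specificity would need a Pten-intact comparison.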